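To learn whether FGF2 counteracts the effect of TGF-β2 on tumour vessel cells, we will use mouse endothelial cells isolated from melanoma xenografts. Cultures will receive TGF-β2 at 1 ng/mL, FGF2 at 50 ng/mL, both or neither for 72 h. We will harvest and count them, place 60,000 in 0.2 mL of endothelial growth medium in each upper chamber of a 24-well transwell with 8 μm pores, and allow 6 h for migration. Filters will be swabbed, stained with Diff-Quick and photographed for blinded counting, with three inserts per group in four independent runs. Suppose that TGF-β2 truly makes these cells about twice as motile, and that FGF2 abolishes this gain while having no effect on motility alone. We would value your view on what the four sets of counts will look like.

The count beneath each filter depends on how many cells were loaded and what fraction crossed. FGF2 is a mitogen and TGF-β2 can restrain endothelial growth, so the cultures may differ considerably in number after 72 hours. Counting and loading 60,000 cells per insert removes that difference. Only division during the assay remains, and with a doubling time of roughly a day, six hours allows at most about a 20% increase even against a completely arrested comparison group. The real difference will be smaller, and it cannot create or conceal a twofold effect.

A second question is whether the pretreatment survives harvesting and transfer to endothelial growth medium, which often contains some FGF2. To erase the result, that medium would have to reverse three days of transcriptional and cytoskeletal change early in a six-hour assay. Such changes generally fade over a day or more, so slight narrowing of the difference is more plausible than its loss.

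Finally, the counts could be compressed if nearly all the cells crossed or the underside became crowded. Six hours through 8 μm pores is an ordinary window for endothelial cells, in which usually only a minority cross. With the same lower-chamber medium throughout, counts should remain reasonably proportional to motility.

The four sets should therefore follow the true biology. Taking untreated cells as 1, TGF-β2 alone should give about 2, FGF2 alone about 1, and the combination about 1. For illustration, 50 cells per field in the control would correspond to roughly 100, 50 and 50 in the other groups. Absolute counts will vary between runs, but the pattern within each run should hold, showing that FGF2 counteracts the gain in motility caused by TGF-β2.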